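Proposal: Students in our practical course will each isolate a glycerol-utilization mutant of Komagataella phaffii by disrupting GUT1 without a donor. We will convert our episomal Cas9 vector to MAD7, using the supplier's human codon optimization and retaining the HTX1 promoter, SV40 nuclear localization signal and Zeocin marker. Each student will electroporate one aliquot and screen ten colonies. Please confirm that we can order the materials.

Review: The screen size assumes that efficiency will survive a change of enzyme. However, supporting components selected with one protein can behave quite differently with the next, and any sampling plan inherits that uncertainty. Here the retained signal and the newly generated coding sequence are both untested with each other. If 4% of colonies are edited, ten colonies give only about a one-in-three chance of a mutant. Most students would finish empty-handed and blame their technique.

Please revise before ordering. Although SV40 works well for Cas9 in K. phaffii, it usually gives almost no editing with MAD7. The signal from the yeast's own Set7 protein generally performs far better, for reasons not yet established. Fuse it in frame after MAD7, in place of SV40, with the stop codon following it.

Choose the gene together with that signal. Some human codon versions edit most colonies with Set7, and others only about a fifth, so specify a validated sequence and prohibit reoptimization. Before term, score 40–70 random transformants on glycerol and sequence several. Use the edited fraction p to choose each student's colony count n, from a success probability of 1 − (1 − p)^n. At p = 0.6, ten is ample.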